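A treatment's effect can wear off while the treatment is still being given. Yeast exposed to fluconazole plus cyclosporin A dwindle on the first day but are multiplying by the third, and nobody knows why. Someone who saw only the last count would miss the killing. Whenever a reading follows long exposure, it may conceal the initial sensitivity.

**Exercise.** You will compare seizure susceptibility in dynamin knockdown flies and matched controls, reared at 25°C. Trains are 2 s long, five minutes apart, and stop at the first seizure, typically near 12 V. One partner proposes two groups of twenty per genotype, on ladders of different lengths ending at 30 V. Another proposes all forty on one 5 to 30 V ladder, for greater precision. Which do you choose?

**Solution.** The single ladder tests high voltages only in animals that have already been stimulated repeatedly. Its top rung is like the third-day yeast count: a poor response there may say little about a fresh subject. The knockdown could be declared resistant in error, and extra flies would only make that error more precise. Unlike a culture, though, one fly cannot supply both readings, since it cannot meet 20 V both fresh and pretreated.

Take the first proposal. Subthreshold trains can apparently suppress later seizures despite the rests, and unequally across genotypes, so a non-responder's threshold need not exceed 30 V. Assign flies at random to start at 5 V or 20 V, rising in 5 V steps. Compare the genotypes' seizing fractions within each arm by Fisher's exact test. Resistance in both supports lower baseline susceptibility, while resistance from 5 V alone points to stimulation history.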